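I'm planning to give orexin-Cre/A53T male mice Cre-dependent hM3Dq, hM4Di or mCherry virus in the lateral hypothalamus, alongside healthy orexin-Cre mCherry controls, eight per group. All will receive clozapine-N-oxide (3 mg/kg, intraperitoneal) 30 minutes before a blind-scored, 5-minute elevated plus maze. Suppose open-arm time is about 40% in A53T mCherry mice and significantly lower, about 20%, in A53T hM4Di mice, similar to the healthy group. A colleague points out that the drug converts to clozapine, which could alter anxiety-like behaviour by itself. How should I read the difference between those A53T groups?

I'll start with how much clozapine there might be. A 30 g mouse receives about 90 µg of clozapine-N-oxide. If a few percent converts, that is very roughly equivalent to 0.1 mg/kg of clozapine, and it will be reaching the brain by 30 minutes. That is enough to engage hM4Di and could have subtle effects at native receptors, although clear sedation generally needs something nearer 1 mg/kg.

Then I look at who gets that exposure. Both A53T groups have the same genotype, surgery, dose and timing, so the clozapine effect is already included in the mCherry group's 40%. To create a 20-point gap by itself, it would have to act very differently in the hM4Di mice. I see no reason for a receptor in a few thousand hypothalamic neurons to change drug metabolism or absorb a meaningful share of the dose. A particular sensitivity of A53T mice would also be shared. The timing fits too, since receptor activation should be established by 30 minutes and far outlast a five-minute test.

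I also wonder whether inhibiting orexin neurons could simply make the mice drowsy. That would be a real hM4Di effect, but it would alter the behavioural interpretation. Halving the proportion of open-arm time would take substantial inactivity or a change in arm preference, since modest slowing reduces exploration of both arm types. Marked inactivity seems unlikely with partial inhibition during a brief, arousing test, and distance travelled and closed-arm entries from the same videos will show whether it occurred.

I would read the difference as an effect of hM4Di-mediated inhibition of orexin neurons, bringing the elevated open-arm time of A53T mice down to about the healthy level, consistent with reversing their reduced anxiety-like or disinhibited behaviour. Clozapine could shift the absolute percentages somewhat, but your drug-treated A53T mCherry group is the right control, and back-conversion does not explain the gap.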